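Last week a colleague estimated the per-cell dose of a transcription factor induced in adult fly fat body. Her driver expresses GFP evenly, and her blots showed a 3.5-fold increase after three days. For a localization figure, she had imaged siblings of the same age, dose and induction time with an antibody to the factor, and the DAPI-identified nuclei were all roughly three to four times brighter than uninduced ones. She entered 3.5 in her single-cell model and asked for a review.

Her input is reasonable, and she should proceed. A bulk ratio misleads when the induced protein accumulates in only part of the tissue, leaving responders well above the average and the other cells near baseline. Even GFP expression would not have excluded that, because it reports only the driver's activity.

Her localization images do exclude it. They detect the factor itself under the conditions used for the blot, and the nuclei were found by DAPI, so unresponsive cells would have been seen. The whole population rose together, by an amount consistent with the lysate. There is no reason to split the model into two populations or to adjust the ratio.

She can multiply the baseline concentration by 3.5, obtain an interval from her biological replicates, and run the model across that interval as usual. The methods should state that the value comes from western blots and cite the localization figure as support for applying it to individual cells. No further experiment is needed for this estimate.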